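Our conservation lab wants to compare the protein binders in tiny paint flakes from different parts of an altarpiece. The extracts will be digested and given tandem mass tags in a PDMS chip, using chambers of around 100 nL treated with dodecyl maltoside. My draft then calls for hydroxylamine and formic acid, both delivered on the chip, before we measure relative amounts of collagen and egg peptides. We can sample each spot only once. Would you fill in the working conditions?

Tag intensities reflect the original binder only if the labeled peptides make it out of the chip, and bubbles can dislodge them or stop the flow. Your draft invites that trouble, because hydroxylamine and formic acid together cause bubbling and channel darkening in PDMS. That knowledge comes from one chip layout, but paint extracts in another layout shouldn't be counted as an exception.

Drop the hydroxylamine and let Tris, a primary amine, mop up the excess tag. First give the digests an hour with the tagging reagent in 10% acetonitrile and 100 mM triethylammonium bicarbonate. Next introduce 20 nL of Tris from a 200 mM stock and wait a second hour, which allows for potentially slow mixing. Finally, add 10% formic acid until the mixture contains 5%, and keep it at 40 °C for 55 minutes.

This substitution prevents both symptoms even though the bicarbonate and acid remain. Revise the quench before committing any material from the altarpiece.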